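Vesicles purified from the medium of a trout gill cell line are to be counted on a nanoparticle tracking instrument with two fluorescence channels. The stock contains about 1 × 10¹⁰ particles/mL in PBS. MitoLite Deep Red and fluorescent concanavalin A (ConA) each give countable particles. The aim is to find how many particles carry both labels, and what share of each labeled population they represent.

Begin with how a count arises. A particle registers only if its fluorescence crosses a threshold. If S is the scatter concentration and p is the positive fraction with one dye alone, the fluorescent concentration is F = S × p.

With a second dye present, F = S × p × R, where R is retention. Mixing the dyes because their targets differ assumes R = 1. Yet co-incubation with ConA can push MitoLite's R close to zero. A double positive must cross both thresholds, so those counts collapse too.

The dual stain reveals only p × R and cannot distinguish rare particles from poor detection. A single stain supplies p, giving, for each channel:

R = (F/S after dual staining) / (F/S after single staining).

The procedure must therefore protect MitoLite labeling and measure R.

1. Titrate each dye alone, avoiding saturation and particles in dye-only blanks.
2. Give MitoLite a head start. Add 1 µL of working solution to 10 µL of vesicles and incubate in darkness at room temperature. One hour is a starting guess.
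3. Add 1 µL of ConA without washing, and continue to about two hours overall.
4. Dilute to 1 mL with PBS and record scatter and both colors.
5. Run unstained, single-stained and simultaneously stained aliquots alongside, matching volumes, concentrations and exposure times. Calculate R, and compare scatter sizes and counts with the unstained aliquot for aggregation.
6. If losses exceed replicate variation, lengthen the head start or reduce ConA.
7. Treat another stained aliquot with 0.5% NP-40 for 30 minutes before dilution. Colocalization should vanish, although ConA signal may persist.
8. Divide double positives by each channel's count separately, since those counts can differ severalfold.

This reasoning requires no particular mechanism, and none is proven. Evidence for the staining order is narrow, so let R establish whether it works for trout vesicles.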